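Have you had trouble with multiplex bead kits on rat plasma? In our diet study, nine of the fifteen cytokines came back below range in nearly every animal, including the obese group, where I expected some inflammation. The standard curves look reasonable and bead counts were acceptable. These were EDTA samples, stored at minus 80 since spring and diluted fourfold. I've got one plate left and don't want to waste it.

This is a common result with rat plasma, and most likely those cytokines really are below the kit's range. Diet-induced inflammation is mild and largely local, and a fourfold dilution easily hides IL-6, TNF and IL-1β. Matrix suppression is the next suspect. Storage at minus 80 should be fine unless the samples were repeatedly thawed.

1. Check the existing raw fluorescence first. If samples sit consistently above a matrix-matched blank, you can make an exploratory group comparison on fluorescence.
2. Run a pilot in about 24 wells, sealing the rest and saving reagents as the kit allows. Test two obese samples neat, twofold and fourfold, with and without a known spike. Include standards and, if available, plasma from an LPS-treated rat.
3. Spin thawed plasma at 10,000 g for ten minutes and avoid the lipid layer. Incubate overnight at 4°C with shaking if permitted, and add one lower standard.
4. Run the remaining wells at the lowest dilution giving roughly 70 to 130% spike recovery. Poor recovery that improves with dilution indicates suppression, while good recovery with undetectable unspiked samples means levels are simply too low.

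If they are too low, save the plate and use a high-sensitivity assay for two or three priority cytokines. Adipose qPCR for Ccl2, Tnf and Cd68 is also more likely to reveal the inflammation.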